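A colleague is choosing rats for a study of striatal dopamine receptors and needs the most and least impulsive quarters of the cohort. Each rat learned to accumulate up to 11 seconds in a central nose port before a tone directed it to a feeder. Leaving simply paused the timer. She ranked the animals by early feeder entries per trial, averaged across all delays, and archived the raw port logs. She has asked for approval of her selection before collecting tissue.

Because leaving only paused the timer, a rat could withdraw and return repeatedly while earning a perfect score. Such an animal might land in the least impulsive group, compromising the receptor comparison. Aborted responses tend to outnumber completed ones severalfold, so this ranking probably ignores most premature behavior.

She should rescore before collecting tissue. Each exit before the tone counts as an initiation if the rat promptly returns without visiting a feeder, or as a false alarm if it enters one early. Duration cutoffs for sensor flicker and disengagement should be set with the current ranks hidden. After removing correction trials, she should calculate both counts per trial, retaining multiple events, and separate short from long holds at a preselected boundary. Easy trials can compress differences between animals.

Next, she should compare the two long-hold rankings. Agreement supports selecting on both, while disagreement requires stating which behavior defines the groups. Receptor levels should be reported against both measures. Initiations are not proven to be better in every setting, and an independent activity test would help identify rats that simply move more.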